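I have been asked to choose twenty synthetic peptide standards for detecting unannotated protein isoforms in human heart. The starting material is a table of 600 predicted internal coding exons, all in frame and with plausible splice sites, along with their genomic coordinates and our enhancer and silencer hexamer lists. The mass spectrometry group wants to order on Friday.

A peptide is wasted if its exon is never spliced, so exon ranking comes first. Internal motif counts would reward pseudo-exons that merely sit in favorable regions. Real exons tend to stand out from their own introns, particularly in silencers.

For each list, I will calculate (De − Di) / max(De, Di). De is the fraction of exon positions covered by motifs, excluding 3 nucleotides per end. Di is that fraction across both 100-nucleotide flanks, skipping 20 nucleotides upstream and 6 downstream. I will choose peptides from candidates with negative silencer and positive enhancer scores.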